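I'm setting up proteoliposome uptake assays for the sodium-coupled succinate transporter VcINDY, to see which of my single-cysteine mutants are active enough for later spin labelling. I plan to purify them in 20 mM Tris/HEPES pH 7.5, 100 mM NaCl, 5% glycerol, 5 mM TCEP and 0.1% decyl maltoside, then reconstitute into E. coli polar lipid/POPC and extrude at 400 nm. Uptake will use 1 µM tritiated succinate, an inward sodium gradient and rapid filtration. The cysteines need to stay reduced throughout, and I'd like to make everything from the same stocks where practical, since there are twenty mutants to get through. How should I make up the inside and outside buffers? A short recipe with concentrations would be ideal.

The convenient route would be to carry the purification buffer into both assay solutions, so I am going through which ingredients can come along. Tris/HEPES at pH 7.5 is fine and keeps succinate mostly as the transported dianion. Sodium must be low inside, detergent must go, and glycerol is unnecessary. Potassium chloride can balance the osmolarity.

VcINDY moves three sodium ions with each succinate, so uptake builds an opposing positive charge inside. Potassium on both sides with valinomycin will relieve that. Extrusion at 400 nm and rapid filtration raise no special concerns.

TCEP looks harmless as a reductant, but it is also a small molecule with three carboxylates, and this transporter recognizes small polycarboxylates. At 5 mM it would be in five-thousandfold excess over succinate, so even weak binding could suppress uptake and make usable mutants look inactive. That is a risk I infer from its structure, rather than established inhibition. Still, avoiding it is easy, because DTT has no carboxylates and should keep accessible cysteines reduced. DTT would interfere with spin labelling, but only these assay aliquots need to receive it.

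TCEP can stay in the purification, provided it does not remain trapped in the vesicles along with the purification sodium.

I would make the inside buffer with 20 mM Tris/HEPES pH 7.5, 199 mM KCl, 1 mM NaCl and 1 mM DTT. The outside buffer would contain 20 mM Tris/HEPES pH 7.5, 100 mM NaCl, 100 mM KCl, 1 mM DTT, 1 µM valinomycin and 1 µM tritiated succinate, all from shared stocks and without TCEP. My two precautions are to add the DTT fresh each day, and to pellet the proteoliposomes and freeze-thaw them in fresh inside buffer before extrusion to clear carryover. I am unsure how strongly TCEP would actually compete, but quite confident that these buffers will give your twenty mutants a fair test.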